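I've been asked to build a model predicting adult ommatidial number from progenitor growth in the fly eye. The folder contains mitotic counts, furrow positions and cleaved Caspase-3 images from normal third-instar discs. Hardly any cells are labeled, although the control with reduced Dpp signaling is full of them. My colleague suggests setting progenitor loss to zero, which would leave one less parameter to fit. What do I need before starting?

I can't justify that zero yet. Caspase-3 can show induced death clearly and still miss normal death, so the bright control doesn't settle this. I'll request anti-cleaved Dcp-1 on normal siblings and measure the positive fraction of pixels in the eye field ahead of the furrow, where a band of dying progenitors may appear. Labs differ on seeing it, for unknown reasons, so we must check ours. Even another blank wouldn't prove zero loss, and labeled area isn't a rate. The loss term stays, and I'll try a range of values.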